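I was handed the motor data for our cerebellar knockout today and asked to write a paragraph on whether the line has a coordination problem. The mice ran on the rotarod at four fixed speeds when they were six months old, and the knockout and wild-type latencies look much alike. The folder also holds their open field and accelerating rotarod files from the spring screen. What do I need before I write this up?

Those spring sessions count as training, although the protocol differed. Both genotypes had them, but impaired mice can gain more from practice, possibly enough to hide a clear deficit even at our fastest speed. So I will write, "No difference was detected in rotarod-experienced mice; compensation through practice cannot be excluded."

Evidence for such masking is limited, so I need to check. I will ask for littermates that have never been on the rod. Failing that, I will try these mice on an unfamiliar, rapidly reversing rod, repeating the fixed speeds that week to account for age.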